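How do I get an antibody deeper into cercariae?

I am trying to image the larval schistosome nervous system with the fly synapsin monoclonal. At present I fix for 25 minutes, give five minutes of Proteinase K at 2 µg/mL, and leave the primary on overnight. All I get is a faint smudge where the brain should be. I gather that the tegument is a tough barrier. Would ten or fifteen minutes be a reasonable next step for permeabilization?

Drop the protease altogether, and give a new batch 2 hours in 4% formaldehyde, a rinse, and then 20 minutes in 1% SDS in PBS. Wash out the SDS before blocking. Detergent alone gives this antibody enough access through the tegument.

Your smudge probably means that the enzyme has destroyed what the antibody binds, in which case ten or fifteen minutes would only remove more. Anti-synapsin staining tolerates Proteinase K poorly. Your present dose is already enough to wipe out tubulin labeling in nerves in many preparations, even when flame cells still shine.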